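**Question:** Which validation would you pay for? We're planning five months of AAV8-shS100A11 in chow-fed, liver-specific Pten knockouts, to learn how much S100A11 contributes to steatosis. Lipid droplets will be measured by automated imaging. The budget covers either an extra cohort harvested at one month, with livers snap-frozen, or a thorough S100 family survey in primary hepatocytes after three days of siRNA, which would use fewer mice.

**Best answer:** Your options differ in how closely they resemble the experiment they're meant to validate. When a protein is held down for a long time in living tissue, other proteins may shift in ways that a short culture never reproduces. The culture then gives a clean result that doesn't apply to the animals.

In your model, sustained S100A11 knockdown can take some S100A10 protein with it, for unknown reasons. Three-day siRNA misses this, as does liver qPCR at one month. Because S100A10 affects lipid storage too, you could assign S100A11 too much of the benefit or too little. Results are mixed between labs: the better-quantified evidence says that silencing S100A10 lowers steatosis, but other work says that it accelerates it. The secondary loss itself may not occur everywhere.

So pay for the cohort, with seven or eight mice each for knockdown and control vector. Blot both proteins with paralog-specific antibodies, run RT-qPCR on the same livers, and express everything relative to controls. Less S100A10 protein with normal mRNA suggests post-transcriptional loss. If both drop, suspect cross-targeting or transcriptional regulation. Repeat at five months.

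If the protein is down, add a group with S100A10 alone silenced, ideally to the same level. Don't subtract its effect, as the two needn't be additive. Use it to establish whether S100A10 loss raises or lowers steatosis in your mice, and report that direction.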